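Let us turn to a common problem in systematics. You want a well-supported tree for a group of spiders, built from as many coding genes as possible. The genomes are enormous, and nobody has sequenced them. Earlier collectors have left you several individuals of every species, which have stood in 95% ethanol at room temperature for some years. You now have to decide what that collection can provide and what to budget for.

A quick estimate of a few dozen usable transcripts could be a hundred times too low. Dehydration seems to protect RNA, and assemblers need only overlapping pieces. Such spiders can yield thousands of shared single-copy genes and around nine-tenths of the BUSCO set, perhaps including partial genes. So before paying for fieldwork or largely noncoding genomic reads, grind whole animals over liquid nitrogen, extract with TRIzol and glycogen, and sequence amplified cDNA from the best extracts. Keep vouchers, and test your oldest material early, because the failure rate is unknown.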